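Adding 0.45 M sodium ascorbate (pH 9) sharply lowers the sulfide recovered from bovine serum albumin heated in 0.2 M NaOH at 80 °C, as measured by zinc trapping and methylene blue. Hot alkali releases sulfide from cysteine-containing proteins without any added reductant. Including ascorbate to help the release therefore costs you much of your signal under these conditions.

One possible explanation is that ascorbate buffers the dilute alkali. Lower pH does reduce the yield, but it isn't established that this explains the loss. Ascorbate or its breakdown products could instead consume sulfide or interfere with zinc trapping.

Whichever is right, leave ascorbate out. To about 0.5 mg of protein in 50 µL, add 100 µL of 0.4 M trisodium phosphate (about 0.2 M in the finished mixture). With albumin, this pH 11.6 buffer gives a similar yield to NaOH with less scatter. Add 50 µL of 0.5 M SDS, a workable precaution against protein precipitation, though it isn't shown to improve the result.

Add 15 µL of 10% zinc acetate before heating, because adding it afterwards loses about four-fifths of the signal. Heat capped tubes at 95 °C for 45 minutes, then collect and wash the zinc precipitate and measure its sulfide as methylene blue. Report the result as alkali-labile sulfur rather than polysulfide, since ordinary disulfides may contribute.

Release without a reductant works for purified proteins, plasma, blood cells, tissues and cultured cells, although plasma components lower the signal modestly. Suppression by ascorbate isn't established for other proteins, at lower doses or in hot phosphate.

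If you want to keep ascorbate, check first. Run your own sample and blanks in triplicate, with and without ascorbate, using your intended alkali, temperature and time. Add zinc before heating and wash the precipitates well, since leftover ascorbate could suppress the colour. If ascorbate lowers the blank-corrected signal beyond replicate scatter, omit it. If the signals agree and are well above the blanks, it can stay under those conditions. This detects a loss but doesn't show why.

The usual approach remains right in some cases. In 3 M KOH at 37 °C, ascorbic acid gives about the same albumin yield as formic acid in its place, so keep it for comparability in an existing series. To release sulfide from persulfides near neutral pH, keep a reductant such as DTT. For free or acid-labile sulfide, keep methods that avoid strong alkali, which would swamp these small pools with sulfide from protein.

If you are setting up a hot alkaline assay of protein sulfur, use trisodium phosphate, add zinc before heating and omit ascorbate.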